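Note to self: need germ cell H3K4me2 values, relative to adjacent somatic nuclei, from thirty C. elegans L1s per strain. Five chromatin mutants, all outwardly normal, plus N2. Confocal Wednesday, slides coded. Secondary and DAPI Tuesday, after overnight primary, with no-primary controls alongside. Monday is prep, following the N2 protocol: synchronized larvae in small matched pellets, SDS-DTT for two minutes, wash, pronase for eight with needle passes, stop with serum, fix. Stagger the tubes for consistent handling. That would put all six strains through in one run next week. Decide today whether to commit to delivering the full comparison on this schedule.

Thirty larvae per strain is a modest imaging load, and coded slides and no-primary controls cover scoring bias and secondary antibody background. Dividing germ cell signal by that of adjacent somatic nuclei should absorb much of the variation in staining between slides. Staggering the tubes and matching the pellets ensures that each strain receives the same treatment.

The same treatment, however, need not produce the same degree of digestion. Two minutes of SDS-DTT and eight of pronase are timings for the N2 cuticle, and the useful window is bounded on both sides. With too little digestion, antibody cannot enter. With too much, needle passes break the larvae into fragments and loose cells, so that Z2 and Z3 lose the neighbours against which they are to be measured. Chromatin mutants can misregulate many genes, including those affecting cuticle composition, and an outwardly normal animal may still have an unusually fragile or resistant cuticle. Nothing stated shows that these five do, but nothing shows that they behave like N2 either.

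The ratio cannot rescue a sample that is unstained or has fallen apart. Nor would a large starting population fully protect the comparison, because the thirty usable larvae from a badly digested strain could be an unrepresentative minority. The no-primary controls would reveal neither problem. Since all six strains are fixed on Monday and first imaged on Wednesday, a failure could surface only after the run was spent, forcing another round of synchronization and staining.

That risk is cheap to examine beforehand, so the full comparison should not be promised today. First, take a small aliquot of L1s from each strain through the prep beside N2, inspecting during digestion and after fixation for opened larvae whose germ cells retain their neighbours. If all six give similar yields, commit to the Monday to Wednesday schedule unchanged. If any strain disintegrates or stays sealed, adjust its treatment time to match the N2 appearance, and set the delivery date once that works.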